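"Antithrombin no longer binds, so the 3-O-sulfate is gone." That's a tempting conclusion when you knock out an enzyme that adds this modification to cell-surface sugars. But antithrombin sees only particular sulfated patterns, and most of the modification can persist in others. A blank means only that the feature your probe needs is missing. The wider class may still be there.

Now try a prediction.

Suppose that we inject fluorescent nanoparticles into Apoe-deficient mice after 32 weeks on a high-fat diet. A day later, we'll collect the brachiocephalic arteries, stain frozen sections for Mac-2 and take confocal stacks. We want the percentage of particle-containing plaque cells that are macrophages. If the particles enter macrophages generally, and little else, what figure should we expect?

Notice that we're assigning identity with one probe. Whenever we do that, members of the class that lack its target get filed as something else. Mac-2 staining is our antithrombin, and macrophages without galectin-3, the Mac-2 antigen, are our surviving sulfated patterns.

The analogy can't tell you how many there are. You have to know that in plaques this advanced, they can be the majority. So if uptake is even, perfectly targeted particles could score well below half, and you might abandon a good delivery system.

Mac-2 picks out a subset of plaque macrophages, one whose share dwindles as disease progresses and recovers with statins or cholesterol withdrawal. So define the population with CD68. Stain for both markers and for nuclei, and count right across the plaque in three to five sections per mouse. Score targeting as the percentage of particle-containing cells that are CD68-positive, and give the Mac-2-positive fraction of CD68 cells as its own result.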